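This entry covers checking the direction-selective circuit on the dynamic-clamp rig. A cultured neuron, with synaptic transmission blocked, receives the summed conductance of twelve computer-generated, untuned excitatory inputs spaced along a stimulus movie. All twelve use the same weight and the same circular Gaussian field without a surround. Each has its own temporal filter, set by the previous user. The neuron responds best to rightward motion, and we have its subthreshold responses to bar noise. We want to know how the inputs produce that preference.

Use the ordinary postsynaptic space-time map. Individual input mapping is needed when field sizes, orientations or surrounds might differ, since these can create selectivity while staying hidden in the sum. Here all inputs share one spatial profile and weight, leaving only kinetics to vary.

1. Average the voltage after bar onset at each position in 20 ms bins, using bars perpendicular to the motion axis. This gives the local response time course.

2. Build the map separately from each half of the recording. Collect more data if the halves disagree, because noise can imitate a tilt.

3. Regress time to peak against position. Rightward preference predicts slow responses on the left and fast ones on the right, so that inputs stimulated earlier peak together with those stimulated later.

4. Predict held-out moving-bar responses at several speeds, because a given delay gradient aligns inputs best over a limited speed range.

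5. Report the slope and ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is the angle from rightward. If predictions agree, accept the kinetic explanation without further mapping.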